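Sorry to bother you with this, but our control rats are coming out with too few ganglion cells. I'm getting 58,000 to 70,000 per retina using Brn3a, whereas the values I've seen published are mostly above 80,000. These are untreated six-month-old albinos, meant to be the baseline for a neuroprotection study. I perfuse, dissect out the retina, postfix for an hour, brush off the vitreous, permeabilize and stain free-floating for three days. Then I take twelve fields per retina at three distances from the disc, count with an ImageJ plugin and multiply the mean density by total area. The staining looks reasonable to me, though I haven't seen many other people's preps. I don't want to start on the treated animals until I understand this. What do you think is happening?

I suspect the measurement rather than the rats, and I'd check the plugin first. Count six existing fields by hand, including central and peripheral ones, then overlay its detections. These are the causes I'd consider, in order.

1. The plugin may be dropping dim nuclei or merging touching ones. Brn3a brightness varies naturally, and merging is worst centrally. If your counts differ by more than 5 to 10%, subtract background, adjust the threshold and size limits, and add watershed separation. Validate the settings on fresh fields.

2. Some nuclei may be missing from the images. If focusing reveals more, take short z-stacks. Faint patches with intact DAPI nuclei suggest leftover vitreous or poor penetration, while streaks lacking both signals suggest brush damage. Peel the vitreous gently, and try freezing for 15 minutes at −70°C in PBS with 0.5% Triton, then thawing and staining with 2% Triton.

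3. Your sampling may be biased. Density falls severalfold towards the edge, so placing fields too far out lowers the total. Tile one whole retina and compare its full count with your estimate. If tiling is impractical, use 40 or so fields on an evenly spaced grid with a random start.

4. The scale or area may be wrong. An adult rat wholemount is roughly 50 to 65 square millimetres. Check both magnifications with a stage micrometer, and make sure you aren't leaving peripheral retina behind during dissection.

If complete, validated counts remain low, co-stain with RBPMS. Brn3a should label the large majority of RBPMS cells, so a big gap points to staining. If both are low, your colony may simply differ, and you should compare with papers using the same strain and method.

You're right to settle this first, and your existing slides may be enough to do it. Then fix the protocol, stain control and treated retinas together, and count blind.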